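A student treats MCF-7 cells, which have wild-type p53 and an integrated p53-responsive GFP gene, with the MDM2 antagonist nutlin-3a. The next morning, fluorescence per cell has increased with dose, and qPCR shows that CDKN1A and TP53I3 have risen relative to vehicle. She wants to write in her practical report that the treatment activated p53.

**When can such agreement mislead?**

Intercalators that destabilize nucleosomes can induce integrated reporters, and in at least one case native targets, without p53. Laboratories report mixed results, so check such compounds in matched knockout cells.

**Does that concern apply here?**

It does not. Nutlin-3a binds the protein MDM2 and protects p53 from degradation. It does not act by intercalating or evicting histones.

**What should she report?**

She should divide treated by vehicle values for background-corrected fluorescence and reference-normalized transcripts, plot them against dose, and conclude that p53 was activated.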